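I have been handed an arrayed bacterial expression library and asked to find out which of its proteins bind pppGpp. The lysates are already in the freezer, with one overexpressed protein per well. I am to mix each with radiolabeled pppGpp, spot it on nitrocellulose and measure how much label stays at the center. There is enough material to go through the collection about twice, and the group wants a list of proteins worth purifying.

My first thought is to run duplicates, then challenge the hits with GTP. But what would never reach that challenge? Host GTP-binding proteins capture pppGpp, and overexpressed ones can widen a plate's spread. A selective binder could fall below my cutoff, and I would never retest it.

So I will screen everything once without competitor and once with 100 µM unlabeled GTP, which should suppress that background. I still need the plain pass, since GTP also hides real targets that bind both nucleotides.

First I will pilot empty vector, a GTPase and a known selective binder. The first two should drop while the third stays distinct. Otherwise, I will titrate GTP.

For each plate and condition, I will calculate Z = (fraction bound − plate mean)/plate standard deviation, leaving out controls. Anything above 2.5 in either pass goes forward to purified-protein binding curves. I must read the raw fractions too, because a narrower spread alone raises Z.

I cannot promise extra targets, as evidence for the gain is thin. Counting confirmed binders found only with GTP will tell me what it added.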